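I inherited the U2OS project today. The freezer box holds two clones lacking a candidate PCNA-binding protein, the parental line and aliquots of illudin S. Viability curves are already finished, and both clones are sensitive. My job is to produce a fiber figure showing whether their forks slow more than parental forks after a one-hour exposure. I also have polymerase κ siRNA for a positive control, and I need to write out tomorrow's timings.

Normally I'd add IdU right after treatment, but then I'd be measuring before much of the slowing had appeared. Illudin S acts with a lag of hours, probably reflecting its activation.

So I'll do 30 minutes of CldU, the hour of drug, three hours in medium alone, and 30 minutes of IdU, washing out CldU and drug. Waiting matters more than connected colors, so I'll divide each sample's IdU median by its CldU median, including vehicle samples. U2OS timing could differ, so I'll first check zero, one and three hours using the knockdown.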